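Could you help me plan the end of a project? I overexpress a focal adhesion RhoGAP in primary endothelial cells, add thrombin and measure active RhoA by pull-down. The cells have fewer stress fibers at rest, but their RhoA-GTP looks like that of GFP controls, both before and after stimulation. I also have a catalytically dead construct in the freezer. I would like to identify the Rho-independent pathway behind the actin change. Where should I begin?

What stands out is that your cells lose stress fibers, as they would with less Rho activity, and your only evidence against Rho comes from lysates. A GAP such as DLC1 can silence Rho at the endothelial basal membrane without lowering the cellular total. Look at that membrane before pursuing another pathway.

1. Introduce dT-2xrGBD alongside GFP, your GAP or the dead version. This reporter moves to wherever endogenous Rho is active. Keep it as dim as a clear control response allows, and retain the GFP group because dead GAPs can be dominant negative.
2. Plate equal densities on glass coated with fibronectin.
3. Use total internal reflection fluorescence (TIRF) microscopy, holding focus and angle constant. This choice matters most. The reporter's overall brightness stays the same, so you need to see only what reaches the bottom of the cell.
4. Take a frame every 10 seconds, add thrombin after 3 minutes, and continue for another 12. Include GFP-negative neighbors when you can.
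5. Subtract background from each footprint's mean intensity, then divide by that cell's average before thrombin to obtain F(t)/F0.
6. Plot the traces and compare them at a time chosen beforehand, around 2 minutes, in three or more independent experiments. Run a pilot to choose cell numbers, as the expected effect is only thinly documented.
7. Follow the cell outlines, and test vehicle and an inert membrane marker, because retraction also alters TIRF signals.
8. Repeat your pull-down alongside, including total RhoA, which can vary between constructs.

If both controls climb while the GAP trace stays flat and bulk activation persists, you have evidence for local Rho inhibition. That would not identify the isoform or prove that the GAP acts at adhesions. The ratio also hides resting differences, so support your stress fiber observation with adhesion counts, traction measurements or phospho-cofilin staining.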